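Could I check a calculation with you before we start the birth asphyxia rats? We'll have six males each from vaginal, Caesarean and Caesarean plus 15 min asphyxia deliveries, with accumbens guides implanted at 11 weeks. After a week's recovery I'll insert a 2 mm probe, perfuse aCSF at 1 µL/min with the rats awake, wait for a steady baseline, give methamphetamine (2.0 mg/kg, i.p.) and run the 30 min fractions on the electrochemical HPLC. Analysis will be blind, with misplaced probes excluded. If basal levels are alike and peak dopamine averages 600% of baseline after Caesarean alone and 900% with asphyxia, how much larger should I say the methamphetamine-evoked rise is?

Let's put baseline at 100 for each rat. Caesarean alone takes us to 600, a rise of 500, and asphyxia takes us to 900, a rise of 800. Both groups had surgical delivery, so that is the right pair for isolating the added asphyxia. Now we can ask what else might fail to cancel.

We are handling and injecting the rats as well as giving them a drug, and that can raise accumbens dopamine. Because birth history might alter stress responses, we can't assume the contribution is equal. But an injection typically adds a few tens of percentage points at most, briefly, and we are averaging over 30 minutes. If we subtract a rough, generous 50 points from both rises, we get 750 over 450, or 1.67 instead of 1.60. If we subtract it only from the asphyxia group, we still get 1.50. Erasing the difference would take 300 extra points from handling in that group alone, which is implausible.

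We also have probes that recover only part of the extracellular dopamine, each with its own efficiency. Dividing by each rat's baseline cancels that fixed factor. Recovery can shift when methamphetamine interferes with uptake, but both groups get the same drug, probe and flow, and we have no particular reason to expect a large differential shift. We should simply describe the result as dialysate dopamine. Similar basal levels also mean that a smaller denominator isn't inflating one group's percentages.

So we calculate (900 − 100)/(600 − 100) = 1.6, and say that the peak methamphetamine-evoked rise in dialysate dopamine is about 60% larger with asphyxia than after Caesarean delivery alone. The 50% we get from 900/600 describes the peak level, which still includes baseline.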